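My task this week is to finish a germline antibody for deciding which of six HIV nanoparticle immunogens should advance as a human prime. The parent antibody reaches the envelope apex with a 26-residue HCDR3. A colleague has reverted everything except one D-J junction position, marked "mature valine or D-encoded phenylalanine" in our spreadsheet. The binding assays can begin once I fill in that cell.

I need the residue that vaccinees commonly make, and their independent junctions may favor neither option. Alignment only recovers one donor's history, while valine might overstate binding. I will search deep repertoires from several unexposed people for this D-J junction, preserving its spacing and making that position a wildcard. Counting each clonotype once per donor, I will take the most frequent of all twenty residues, even if binding suffers, and check that it holds across donors. Evidence for this is limited, so hits still need testing against varied natural junctions.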